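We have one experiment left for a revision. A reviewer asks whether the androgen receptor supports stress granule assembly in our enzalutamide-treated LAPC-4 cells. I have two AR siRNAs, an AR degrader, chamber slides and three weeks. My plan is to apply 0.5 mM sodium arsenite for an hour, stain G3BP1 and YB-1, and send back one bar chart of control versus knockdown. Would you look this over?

That chart could tell the reviewer that AR is irrelevant even if it contributes. Above roughly 100 µM arsenite, control and knockdown cells assemble granules alike, and your dose is about 25 times the likely useful one. Enzalutamide primes AR-positive cells to respond to around 20 µM, which is otherwise too weak to induce granules. That is where to test AR.

1. Spend the first week finding the dose. After 24 hours of 10 µM enzalutamide or vehicle, expose control-siRNA cells to 0, 10, 20, 50 and 100 µM arsenite for 60 minutes. Select the lowest concentration producing clear granules with drug while vehicle remains at baseline. Do not use the midpoint of a vehicle curve, which ignores the priming.
2. Set up the control and both AR siRNAs with the same pretreatments. Both siRNAs matter, because these starting conditions derive from just one siRNA in one prostate line.
3. Add the selected dose and fix separate slides after 30, 60 and 75 minutes, moving the schedule if your controls run fast or slow.
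4. Plot granule-positive cells over time for knockdown and control under drug plus arsenite. Expect knockdown to trail at 30 and 60 minutes and draw level near 75. If so, tell the reviewer that knockdown delays assembly, and avoid saying that AR is required.
5. Include drug-only and arsenite-only chambers, which should stay at baseline. Go lower if arsenite alone gives granules. Keep 0.5 mM solely to show that every group can assemble them.
6. Verify that G3BP1, YB-1, YTHDF3 and CAPRIN1 levels hold steady, since losing them could also slow assembly.
7. Run the degrader under the same mild conditions, confirming that protein goes and mRNA stays. Assembly may well remain intact, which alongside an siRNA delay would suggest that the transcript contributes.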